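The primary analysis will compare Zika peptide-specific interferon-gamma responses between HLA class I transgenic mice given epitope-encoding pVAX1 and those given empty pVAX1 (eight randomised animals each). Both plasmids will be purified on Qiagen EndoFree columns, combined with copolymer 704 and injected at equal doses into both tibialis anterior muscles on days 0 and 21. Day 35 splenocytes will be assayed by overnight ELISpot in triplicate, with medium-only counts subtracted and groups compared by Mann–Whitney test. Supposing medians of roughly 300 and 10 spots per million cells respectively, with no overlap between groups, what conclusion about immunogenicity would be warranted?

Interpretation will rest on the empty-vector group, which shares the plasmid backbone, purification method, copolymer, dose and schedule. Residual endotoxin could in principle stimulate innate immunity, but EndoFree purification leaves very little, and any trace should be similar in both preparations. Innate activation would also have largely subsided in the 14 days between boost and harvest, and any spontaneous interferon-gamma release is removed by subtracting medium-only counts. Endotoxin cannot itself generate T cells that recognise Zika peptides, so it is not a credible explanation for a difference of this kind.

Triplicate wells will be averaged to give one value per mouse. With eight animals per group and no overlap, the Mann–Whitney U is zero and the exact two-sided p value is about 0.00016. The medians differ by roughly 290 spots per million splenocytes. This is about thirtyfold, although the absolute difference is the more stable measure because control counts are close to background. Individual values will be plotted alongside the medians.

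Such a result will warrant the conclusion that the epitope-encoding plasmid, formulated with copolymer 704 and given as two intramuscular doses, is immunogenic in these HLA class I transgenic mice, consistently inducing a clear Zika peptide-specific interferon-gamma T-cell response attributable to the encoded epitopes.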